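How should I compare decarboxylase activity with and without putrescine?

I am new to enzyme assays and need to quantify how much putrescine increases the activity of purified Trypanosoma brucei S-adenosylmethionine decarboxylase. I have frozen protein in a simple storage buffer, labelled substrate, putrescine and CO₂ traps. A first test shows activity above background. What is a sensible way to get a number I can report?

Let the enzyme sit with putrescine for about two hours at 37°C before you add substrate, and treat the control identically. The common habit of starting a complete mixture with cold enzyme risks a low answer here. Plenty of activator does not ensure a quick response, and this protein seems to switch slowly, for reasons that remain unproven.

Divide your diluted enzyme between capped tubes, supplying 4 mM putrescine to one and buffer to the other. After the warm incubation, add a small amount of prewarmed labelled substrate, keeping each tube's putrescine concentration the same. Close immediately with the trap inside, then acidify while product is still accumulating linearly. Report (rate with putrescine − blank)/(rate without putrescine − blank), together with your incubation conditions.

Two hours reportedly gives maximal stimulation at no cost to basal activity, but it is not a proven minimum. You can verify it by assaying both tubes after 0, 30, 60, 120 and 180 minutes. Look for a plateau with putrescine and no loss without it.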